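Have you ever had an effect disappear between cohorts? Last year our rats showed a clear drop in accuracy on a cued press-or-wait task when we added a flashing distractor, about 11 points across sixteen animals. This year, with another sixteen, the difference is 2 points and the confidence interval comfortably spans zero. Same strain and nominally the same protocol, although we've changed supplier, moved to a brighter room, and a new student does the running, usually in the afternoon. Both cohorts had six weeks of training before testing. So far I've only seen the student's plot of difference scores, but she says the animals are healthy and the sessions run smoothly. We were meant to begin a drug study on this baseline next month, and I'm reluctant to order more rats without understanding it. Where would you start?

I'd start with each rat's raw accuracy, with and without the distractor, split into press and wait trials, beside last year's. My first suspicion is that this cohort hasn't learned the task. Rats that press on nearly everything run smoothly and collect plenty of rewards, but have no accuracy to lose, and difference scores hide that.

If baseline is near chance, check the cue and reward contingencies, then retrain with correction trials to a criterion, say 80% for three sessions, instead of for a fixed six weeks.

If baseline matches last year's, suspect the brighter room, which could wash out the flash. Watch a session to confirm that it fires at the right moment, measure light inside the chambers and restore the old level. Check the earliest distractor trials too, since an effect that fades suggests habituation. If both conditions are near ceiling, shorten the cue.

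Once they perform well, test the same rats under dim and bright lighting in counterbalanced order, with distractors on only about a quarter of trials. That takes about a week. If lighting makes no difference, try last year's testing and feeding times. I'd blame the supplier last.

Hold off ordering rats, and start the drug study only once the effect holds over two or three sessions, including one with vehicle injections.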